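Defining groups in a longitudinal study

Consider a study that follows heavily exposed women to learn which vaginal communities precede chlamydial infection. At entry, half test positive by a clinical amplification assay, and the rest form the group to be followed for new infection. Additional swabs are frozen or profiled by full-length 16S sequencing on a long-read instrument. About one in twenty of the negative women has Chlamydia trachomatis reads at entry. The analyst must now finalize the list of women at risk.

The customary rule lets the assay with the better detection limit decide. However, a detection limit concerns organisms in the tube, and a swab can miss a sparse or localized infection. Here, that rule could cause existing infections to be counted later as new ones.

Begin by calculating the share of negatives expected to be infected, p(1−Se)/[p(1−Se)+(1−p)Sp], over a range of clinical sensitivities Se. Here p is prevalence and Sp is specificity. At 50% prevalence, 95% sensitivity and near-perfect specificity, the share is about 5%, enough to account for these women. At 5% prevalence it is only 0.3%, and contamination would be the stronger explanation.

Next, test separately extracted cervical specimens from the entry visit by replicate, species-specific qPCR. Most should confirm, although the evidence is limited and may not carry across platforms. Check by including blanks and women negative by both methods, who should rarely amplify.

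Reclassify confirmed women as infected at entry and remove them from the at-risk group. Report results under the original labels too. Absent reads never cancel a positive diagnosis.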